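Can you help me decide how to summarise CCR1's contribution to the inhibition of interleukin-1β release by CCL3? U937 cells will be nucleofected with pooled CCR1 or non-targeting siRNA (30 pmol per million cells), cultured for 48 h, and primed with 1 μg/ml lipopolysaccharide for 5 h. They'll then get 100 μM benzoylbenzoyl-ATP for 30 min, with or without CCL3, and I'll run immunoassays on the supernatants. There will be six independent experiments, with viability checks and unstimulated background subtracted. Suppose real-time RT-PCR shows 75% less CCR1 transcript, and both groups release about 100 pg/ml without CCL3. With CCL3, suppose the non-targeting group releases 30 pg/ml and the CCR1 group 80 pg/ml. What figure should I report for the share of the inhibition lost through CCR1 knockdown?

The useful comparison is between the fractional inhibitions in the two groups, each measured against its own release without CCL3. With non-targeting siRNA, release falls from 100 to 30 pg/ml, which is 70% inhibition. With CCR1 siRNA, it falls from 100 to 80 pg/ml, which is 20% inhibition. Background has already been subtracted, so no further correction is needed.

One concern is that nucleofection or the introduced RNA might itself blunt the response to CCL3. To explain this result, that disturbance would have to be much greater in the CCR1 group. Both groups receive the same pulse, RNA dose and recovery time, however, and the non-targeting cells still respond strongly. Equal release without CCL3 also argues against a difference in priming or general cell health. Any shared procedural effect is already included in the reference value. A sequence-specific off-target effect remains possible, but it would have to impair CCL3 responsiveness while sparing cytokine release, which is much less likely than an effect through a known CCL3 receptor.

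A second consideration is that the knockdown is incomplete. A 75% fall in transcript need not mean a 75% fall in surface receptor, and signalling need not be proportional to receptor number. The remaining inhibition could come from residual CCR1 or another receptor such as CCR5. This limits what can be said about CCR1's total contribution, but does not change the measured loss, and the figure should not be divided by 0.75 to estimate a complete knockout.

The share of inhibition lost is therefore (70 − 20)/70, or about 71%. A suitable statement is that CCR1 knockdown reduced CCL3-mediated inhibition from 70% to 20%, a fall of 50 percentage points that removed about 71% of the inhibition seen with non-targeting siRNA, at 75% transcript knockdown.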